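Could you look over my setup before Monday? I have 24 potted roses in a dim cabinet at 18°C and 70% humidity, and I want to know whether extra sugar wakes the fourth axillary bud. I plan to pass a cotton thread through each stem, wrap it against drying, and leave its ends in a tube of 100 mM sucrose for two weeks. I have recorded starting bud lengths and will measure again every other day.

A hasty result could report that sugar does nothing when these buds were unable to respond to anything. Include a group given 50–500 µM benzylaminopurine, a cytokinin, by wick to show that they can grow.

Your delivery route is fine. Wicks become unreliable at 300 mM sugar and above, where crystals can form despite wrapping and reduce the dose. Such solutions must enter through a cut leaf stalk. Your 100 mM is well within the wick's working range of up to 200 mM, so go ahead.

1. Dissolve sucrose at 34.2 g/L.
2. Thread each wick through a 0.5 mm hole about 5 mm below the fourth node, wrap it, and keep its tube filled.
3. Give control plants 100 mM mannitol the same way, since rose does not metabolize it.
4. Glance at the cotton when refilling, because the working range probably depends on humidity and sealing.

Compare outgrowth between the sucrose and mannitol groups as usual. If only the cytokinin releases buds, limit your conclusion to this sugar dose and light level.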